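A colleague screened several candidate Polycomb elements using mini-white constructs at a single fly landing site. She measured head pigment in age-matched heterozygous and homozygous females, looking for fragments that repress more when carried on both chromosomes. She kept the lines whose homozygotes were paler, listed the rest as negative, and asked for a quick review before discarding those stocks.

Keep the stocks, because the negatives are still undetermined. At some sites, mini-white by itself gives homozygotes far more than twice the heterozygous pigment, so even a line that doubles may have pairing-sensitive silencing. Measure both zygosities of the fragment-free reporter at the same site, alongside the candidates and matched for age and sex. Then divide each candidate's heterozygote/homozygote ratio by the reporter's own ratio, carrying through all four uncertainties. Retain every line scoring clearly above 1. Scores near 1 indicate little or no such silencing at this site only.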